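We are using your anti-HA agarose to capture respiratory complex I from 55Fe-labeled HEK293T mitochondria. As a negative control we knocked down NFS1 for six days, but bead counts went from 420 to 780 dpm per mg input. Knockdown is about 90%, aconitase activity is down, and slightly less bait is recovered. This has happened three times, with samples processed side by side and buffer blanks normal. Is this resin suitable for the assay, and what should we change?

The resin is probably suitable, and I'd change the negative control. Loss of NFS1 activates the iron starvation response, so cells import more 55Fe and accumulate it in mitochondria, probably as aggregates that stick to beads. This can mask a real loss from complex I, and buffer blanks won't detect it.

This doesn't happen in every system, so run untagged cells with and without NFS1 knockdown, and count the input lysates too. A similar rise in untagged bead counts confirms background, but subtracting it may not recover the true signal.

Instead, put the tag on a subunit without a cluster and deplete the ligating subunits NDUFS1, NDUFV1, NDUFV2, NDUFS7 and NDUFS8. Counts per mg input should fall toward those of an unrelated HA-tagged mitochondrial protein. Trust the comparison only if lysate 55Fe per mg stays similar, and blot for bait and partners, since assembly will suffer too.

To lower the background, clear lysates at 100,000 g for 30 minutes and preclear with plain agarose. Bind for one to two hours, wash five times with detergent and 150 to 300 mM NaCl, and change tubes for the last wash. Elute with HA peptide at about 1 mg/mL and count the eluate, checking recovery by western. If you keep NFS1 knockdown, harvesting on day 3 or 4 may limit iron loading.

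If the excess appears only with tagged bait, iron may be adhering to the complex or the tracer's specific activity may have risen. In that case, separate the eluate by blue native PAGE and count the complex I band. Rotenone treatment won't substitute as a negative control, because it leaves the clusters in place.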